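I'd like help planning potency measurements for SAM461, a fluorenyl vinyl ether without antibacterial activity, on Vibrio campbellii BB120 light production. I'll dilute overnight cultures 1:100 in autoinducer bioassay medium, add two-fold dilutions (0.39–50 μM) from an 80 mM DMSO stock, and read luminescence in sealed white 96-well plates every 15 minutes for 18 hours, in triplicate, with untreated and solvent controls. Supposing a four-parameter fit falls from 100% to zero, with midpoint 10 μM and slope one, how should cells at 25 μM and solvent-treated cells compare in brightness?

I start with what the reader counts, which is photons escaping the well. That depends on cell number, luciferase abundance, and supplies of reduced flavin, aldehyde and oxygen. If SAM461 had no effect on quorum sensing at all, could I see the same curve? Yes, direct inhibition of luciferase would produce it. But the question concerns light production, so either mechanism gives the same brightness, and without antibacterial activity I have little reason to blame fewer cells.

Could the solvent contribute? Diluting 80 mM to 25 μM leaves about 0.03% DMSO, far below the roughly percent levels at which I would expect trouble, and the solvent control covers it. I also wonder about oxygen falling under the seal as the cultures grow. That could alter the curve late in the run, so I would compare wells at the same time point used for the fit, ideally near the control's peak. Any effect at that point is already included in the fitted values.

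With a midpoint of 10 μM and a slope of one, the fraction of light remaining is 1/(1 + 25/10), or about 0.29. Since 25 μM is one of the tested concentrations, I am not extrapolating. I therefore expect cells at 25 μM to be about 29% as bright as solvent-treated cells, which is a 71% reduction, or about 3.5-fold dimmer.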